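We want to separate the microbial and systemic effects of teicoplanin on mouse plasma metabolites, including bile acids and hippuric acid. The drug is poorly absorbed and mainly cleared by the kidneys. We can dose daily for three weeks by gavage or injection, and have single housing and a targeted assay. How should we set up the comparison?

You need a group that receives the drug yet escapes one of its actions. If such a control secretly shares that action, subtraction erases it. In one conditional Atf4 mouse line, DNA inserted to permit later gene deletion already disables the gene, so deletion seems to do nothing.

Injected mice could be similarly compromised, making you underestimate microbial effects. In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid despite renal clearance, possibly by reaching the gut in bile. For teicoplanin in mice, that is grounds for checking.

Run both routes, each with its own vehicle, and sample weekly. Measure fecal drug and community composition in both. Use injection as a systemic baseline only if it leaves feces drug-free and both the community and secondary bile acids like those of its vehicle group.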